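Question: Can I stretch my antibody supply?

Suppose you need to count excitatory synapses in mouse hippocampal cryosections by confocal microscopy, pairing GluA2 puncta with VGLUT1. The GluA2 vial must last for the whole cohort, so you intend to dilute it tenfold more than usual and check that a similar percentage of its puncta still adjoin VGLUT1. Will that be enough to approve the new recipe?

Possible fault: The percentage could pass while the count fails, since it describes only puncta that remain visible. This happens with some validated glutamate receptor antibodies in mouse cortex array tomography, where heavy dilution cuts detected synapse density by a factor of about two to eight with little change in percentage. Whether confocal cryosections do the same must be tested.

Test: Stain neighboring sections at the usual concentration, at 5-, 10- and 25-fold further dilution, and with no GluA2 antibody. Match the VGLUT1 stain, hippocampal layer, imaging depth and settings. For each, calculate pairs per µm³ and the percentage of GluA2 puncta paired. Repeat the scoring with VGLUT1 offset by a few micrometres to reveal coincidental overlap.

Interpretation: A usable stain pairs far more often than the offset image, and the antibody-free section should contain few pairs. Percentages within about 15 points give no reason to sacrifice detections.

Action: Approve the tenfold dilution if it passes those controls and retains pairs per volume. If the percentage holds but the count falls, keep the last concentration that retained the count and order another vial.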